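A hasty reader would clear an antitumour T cell receptor because normal cells provoke almost none of the cytokine TNFα. Yet the same T cells may be releasing their killing granules, which probably takes less stimulation. The general lesson is that a demanding response can conceal weak but real activity.

**Exercise**

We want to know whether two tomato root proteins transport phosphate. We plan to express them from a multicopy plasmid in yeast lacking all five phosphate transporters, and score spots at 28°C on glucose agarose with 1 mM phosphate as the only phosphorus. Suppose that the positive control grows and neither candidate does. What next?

**Solution**

The spots report growth, which lies well downstream of transport, and any response with a high threshold lumps small activities together with none. Colony formation is the counterpart of cytokine production. It probably requires the tomato protein to meet the cell's entire phosphorus demand, so a modest transporter could be wrongly rejected.

The immunologist adds a more sensitive marker. We instead feed the cells enough for a small contribution to show, using 1 mM glycerol-3-phosphate. Include it in precultures, then wash and starve for four hours. Pour a phosphate series, including zero, both with and without this supplement. Read supplemented plates at three days and the others up to six.

Since the empty vector now grows too, score against it on the same plate. An advantage that requires phosphate suggests weak transport, even when the unsupplemented plate stays blank.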